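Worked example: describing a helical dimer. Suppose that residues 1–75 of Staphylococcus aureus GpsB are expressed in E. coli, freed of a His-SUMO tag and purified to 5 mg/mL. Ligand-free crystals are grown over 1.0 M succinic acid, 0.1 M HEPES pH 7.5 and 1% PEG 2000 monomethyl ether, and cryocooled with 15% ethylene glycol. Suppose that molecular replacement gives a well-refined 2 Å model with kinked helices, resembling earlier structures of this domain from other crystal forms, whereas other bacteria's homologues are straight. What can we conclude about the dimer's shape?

If I follow this dimer through the experiment, it folds in E. coli, loses its tag, sits in concentrated succinate near neutral pH, joins a lattice, and briefly meets ethylene glycol before freezing. None of that is especially harsh for a coiled coil, and there is no ligand to impose a shape. Cooling might shift it slightly, but I would not expect it to create a distinct kink.

The step that gives me pause is joining the lattice, because neighbours can bend a long helical bundle. Yet the same domain is kinked in other crystal forms, where it has different neighbours. Different sets of contacts would have to force a similar bend each time, which is much less likely than the sequence favouring it. Could molecular replacement have copied the kink from an earlier model? At 2 Å, a wrongly placed helix would show clearly in difference density and refine poorly.

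I conclude that the S. aureus GpsB N-terminal dimer has a kinked conformation that is very likely intrinsic and distinguishes it from the straight homologues. Packing may tune the exact angle, and the bend may flex in solution, so I would describe it as a reproducible kink without claiming a fixed angle or a particular function in the full-length protein.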